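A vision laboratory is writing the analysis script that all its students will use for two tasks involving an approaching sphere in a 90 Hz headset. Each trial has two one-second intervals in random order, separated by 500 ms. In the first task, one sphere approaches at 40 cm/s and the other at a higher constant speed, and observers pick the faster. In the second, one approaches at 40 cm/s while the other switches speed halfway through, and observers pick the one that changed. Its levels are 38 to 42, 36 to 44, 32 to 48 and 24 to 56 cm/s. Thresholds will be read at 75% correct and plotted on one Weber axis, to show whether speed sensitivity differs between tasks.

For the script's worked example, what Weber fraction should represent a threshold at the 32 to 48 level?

There are three tempting values: the whole step over the starting speed, 16/32 = 0.50, the whole step over the mean, 16/40 = 0.40, and the departure from the standard, 8/40 = 0.20. Since you want to compare sensitivity, the right one should give an equally sensitive observer the same number in both tasks.

The whole step seems natural because that is the change people see. But the constant sphere is more than a placeholder. Its two halves also look slightly different through noise, so it competes to be chosen. Likewise, switching halfway does more than create the change, since it leaves only half a second to estimate each speed.

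Assume each half second gives an independent speed estimate with noise σ. In the first task, the observer averages two estimates per interval and compares the intervals. An increment Δ then has noise σ, giving a signal-to-noise ratio of Δ/σ. In the second, with speeds of 40 minus d and 40 plus d, the observer subtracts the halves and compares those differences. The signal is 2d, but four estimates contribute noise totalling 2σ, giving d/σ. Performance is therefore equal when d equals Δ. For this observer, 32 to 48 is exactly as detectable as 40 against 48, which you would call 0.20. Using 0.40 or 0.50 would show a twofold or greater deficit with no difference in speed noise.

The other details change little. Both tasks have two alternatives, so 75% correct is comparable, and 45 frames per half is ample to render the speeds. Looming makes even a constant approach accelerate on the retina, and the fixed duration lets distance travelled signal the faster sphere in the first task only. Those could produce performance differences, as could memory across the gap, but they bear on interpreting the result and supply no fixed conversion factor.

Use 0.20, defined as the departure from the 40 cm/s standard divided by that standard, (48 − 40)/40. I am confident in the arithmetic and fairly confident that this is the best common scale. State in the script that it is half the full step, and that the equivalence assumes independent noise averaged over each interval.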